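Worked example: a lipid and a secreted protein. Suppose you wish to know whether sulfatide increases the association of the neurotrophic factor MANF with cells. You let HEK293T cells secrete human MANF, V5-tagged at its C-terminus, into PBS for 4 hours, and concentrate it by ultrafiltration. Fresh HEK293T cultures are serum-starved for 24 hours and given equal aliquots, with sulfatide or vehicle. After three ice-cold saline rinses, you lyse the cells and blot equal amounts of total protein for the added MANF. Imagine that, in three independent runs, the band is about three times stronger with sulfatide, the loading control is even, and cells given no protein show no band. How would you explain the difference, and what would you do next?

Let's imagine our conclusion turned out wrong and ask what the controls could have missed. Equal aliquots fix the input, and the blank lane argues against our detecting endogenous MANF. Neither tells us what the added protein was attached to. Sulfatide forms aggregates, which might carry MANF onto the plastic and into our lysate. That deposit would have to survive three rinses and contribute twice the baseline signal. With dispersed lipid and a well-covered dish, this is the less likely explanation, and a cell-free well would check it cheaply.

Could the tag be responsible? A C-terminal V5 can mask MANF's RTDL retrieval sequence, changing secretion and perhaps baseline cell binding. But both arms receive the same tagged protein. To invent this result, a short peptide with no evident lipid-binding character would have to create the sulfatide dependence, which is unlikely, especially as MANF has its own saposin-like domain at the other end.

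We can therefore read this as sulfatide increasing MANF's association with cells about threefold, most plausibly by binding MANF and helping it attach to or enter them. Saline rinses leave surface-bound protein behind, so we have not yet shown uptake. Next we would compare incubation at 4°C and 37°C, strip surface protein with protease before lysis, and look for internal V5 by confocal microscopy. Including the cell-free well and galactosylceramide, which lacks the sulfate, would check deposition and lipid specificity in the same run.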